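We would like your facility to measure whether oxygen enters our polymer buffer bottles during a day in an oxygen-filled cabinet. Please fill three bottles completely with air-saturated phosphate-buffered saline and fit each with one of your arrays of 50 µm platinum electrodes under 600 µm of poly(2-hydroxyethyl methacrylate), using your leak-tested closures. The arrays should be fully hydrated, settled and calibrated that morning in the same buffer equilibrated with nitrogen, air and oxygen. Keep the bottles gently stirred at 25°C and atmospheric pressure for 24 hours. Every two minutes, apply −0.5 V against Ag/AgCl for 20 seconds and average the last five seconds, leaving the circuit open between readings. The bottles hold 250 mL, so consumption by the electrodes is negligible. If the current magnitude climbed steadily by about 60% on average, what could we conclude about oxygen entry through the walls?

Your buffer starts with about 0.25 mM oxygen, so a 60% rise would mean that nearly 40 micromoles, or about a milliliter of gas, had entered each bottle. Whether that is plausible depends on the polymer and its thickness. Our closures are leak-tested, the temperature is fixed and there is no headspace, so I have few worries there. Oxygen crosses the gel in tens of minutes, too quickly to explain a daylong climb, and the thick coating shields the electrodes from changes in stirring.

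Would the morning's calibration still hold, though? Your schedule applies 720 pulses, totaling four hours of oxygen reduction, and each oxygen molecule fully reduced leaves four hydroxide ions. That is nothing in 250 mL, but they are made in a tiny region of gel against the platinum. Reducing the oxygen there yields about 1 mM hydroxide, while ordinary PBS has only about 2 mM of the acidic phosphate form to neutralize it. Fresh oxygen also diffuses through the gel considerably faster than fresh phosphate, so each pulse could make that region distinctly alkaline.

The pH should largely recover during the rests, but the material may not. Repeated exposure to alkali, along with some peroxide, could swell the gel, loosen it from the platinum or change the electrode surface. Because oxygen moves several times more readily through water than through this gel, a partial change could raise the current by 60% at constant oxygen. Hydrating the arrays beforehand would not prevent this, and all three could drift together because they receive the same pulses. I cannot say that they will, but the trace would look just like steady entry through your walls.

From that climb alone, then, we could not establish how much oxygen entered, or whether any did. I would run your test alongside an identically pulsed array in a full, sealed glass bottle, and recalibrate every array immediately afterward. A rise that survives recalibration and is absent in glass is one I would confidently attribute to the walls.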